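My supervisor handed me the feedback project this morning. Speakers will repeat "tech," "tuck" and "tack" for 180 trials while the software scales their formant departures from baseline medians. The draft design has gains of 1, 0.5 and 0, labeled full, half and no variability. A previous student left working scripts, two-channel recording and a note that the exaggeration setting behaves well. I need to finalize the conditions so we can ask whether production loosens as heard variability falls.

The natural first move is to keep those labels and plot behavior against gain. But that assumes the headphones deliver the arithmetic. The shifter relies on imperfect estimates and filters, and once I shrink an already small deviation, its errors may be most of what is left. My "no variability" condition could turn out to be roughly the "half" condition. Good exaggeration is no reassurance, since enlarged deviations dwarf the same errors.

So I'll pilot gain 0 first, with gain 1 as a reference, and track both microphone and headphone audio in independent offline software. Logged targets can't answer this.

I'll average both channels over 40–60% of the vowel, adding 5–30% if we examine online correction. Each formant becomes c = 1200 × log2(F / baseline median), using that speaker's offline median for the vowel and window. Each trial gets D = sqrt(c1² + c2²), and each speaker gets R = mean heard D / mean produced D.

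Gain 1 ought to put R close to 1. I'll inspect the tracks as well, since my own tracker's mistakes or a constant offset could inflate the attenuated ratio.

Then R picks the settings. For half the natural deviation, I'll move up from zero only if R is clearly under 0.5. The drafted 0.5 is probably too mild, though I have no direct evidence on intermediate gains, and our residual may differ from other rigs'. I'll preregister exclusion for attenuation with R of at least 1 and still report the ratio for the whole sample.

For production, I'll follow distance in stages of about 15 trials so that gradual changes aren't averaged away. Drift also adds distance, so I'll need 95% ellipse areas before claiming greater spread, which is far from established. If behavior stays put, my conclusion will cover only the reduction I measured.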